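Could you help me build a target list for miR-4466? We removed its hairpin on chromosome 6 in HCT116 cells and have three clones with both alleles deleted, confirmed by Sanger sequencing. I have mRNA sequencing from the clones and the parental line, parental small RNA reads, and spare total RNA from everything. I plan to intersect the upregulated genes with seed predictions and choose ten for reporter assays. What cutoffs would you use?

Cutoffs can wait until you know the clones have lost miR-4466. Its sequence also occurs in the 5′ external transcribed spacer of ribosomal DNA, which older assemblies largely omit. Your edit spared hundreds of those repeats, so the upregulated genes could simply reflect clonal variation.

Start with the spare RNA. Run mature miR-4466 RT-qPCR on each clone and the parent, alongside a synthetic pool lacking the target. Divide each clone's normalised, blank-corrected level by the parental level to estimate the surviving fraction. Labs disagree about whether the repeats supply mature microRNAs, and the answer for miR-4466 is open, so you need your own measurement.

Meanwhile, query a telomere-to-telomere assembly with the mature sequence, then remap your small RNA reads, allowing multiple hits and skipping ribosomal filtering. Longer reads with distinguishing flanks show which candidates are transcribed, though they cannot prove mature production.

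If the signal falls to blank, rank seed-bearing genes that rise in all three clones. If it falls partly, analyse this as a knockdown. If it holds steady, these data cannot identify targets.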